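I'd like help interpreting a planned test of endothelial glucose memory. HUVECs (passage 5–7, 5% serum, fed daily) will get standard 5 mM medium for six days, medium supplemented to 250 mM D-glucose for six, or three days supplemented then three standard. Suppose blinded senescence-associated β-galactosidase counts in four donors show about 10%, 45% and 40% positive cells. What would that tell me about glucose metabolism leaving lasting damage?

At face value, 40% positive cells after recovery, against 45% with continuous exposure and 10% in controls, suggests that glucose leaves damage that outlasts the exposure.

However, could osmotic stress do the same? An extra 25 mM, typical of these experiments, raises osmolality by under a tenth. Your stated 250 mM adds about 245 mOsm/kg, taking the medium from roughly 290 to 535. That is enough to shrink cells, arrest growth, damage DNA and kill some HUVECs. Senescence triggered this way would also persist after the return to standard medium. Only the supplemented groups experience this stress, so blinding and four donors cannot separate it from metabolism.

Check whether 250 mM was intended. I would use 25–30 mM D-glucose, with osmotically matched mannitol or L-glucose arms on both schedules, and look for a persistent excess with D-glucose. As written, the result would show that staining persists for three days after severely hyperosmotic treatment, and you could not attribute it to glucose metabolism.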